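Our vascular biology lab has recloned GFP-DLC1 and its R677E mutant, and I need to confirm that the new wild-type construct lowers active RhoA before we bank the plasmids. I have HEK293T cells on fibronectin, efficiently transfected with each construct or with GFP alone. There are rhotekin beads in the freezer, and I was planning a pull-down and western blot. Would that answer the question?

Go ahead with the pull-down. Lysates can mislead when a GAP suppresses one local pool of Rho and leaves the total intact, as DLC1 can at the basal membrane of primary endothelial cells. That situation calls for imaging the membrane directly. Your cells are HEK293T, where DLC1 lowers RhoA-GTP enough for a bulk assay to detect it.

Harvest the three groups at similar density. Lyse them quickly in cold buffer, clear the lysates, match their protein concentrations and save some of each as input. Incubate the rest with the beads in the cold, wash, and blot bound and input samples for RhoA. Divide bound by total RhoA, because abundance can differ between constructs. Probe the inputs for GFP to confirm comparable expression of the two fusions.

Repeat this with at least three independent transfections. A working construct should give a lower ratio than both GFP and R677E. Use GFP as your reference, since the mutant can behave as a dominant negative. If you see that pattern, bank the plasmids.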